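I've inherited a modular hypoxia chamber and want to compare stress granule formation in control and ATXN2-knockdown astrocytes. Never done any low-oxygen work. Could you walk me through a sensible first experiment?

Start with a time course to learn whether your astrocytes make granules under hypoxia at all, as they tolerate it well. Seed non-targeting control and knockdown cells on duplicate coverslips at 60 to 70% confluence, and confirm knockdown by blot. Compare 2, 4 and 24 hours with matched air controls, running each time separately because opening reoxygenates everything. Include 0.5 mM arsenite for 45 minutes as a positive control.

Sodium pyruvate can prevent acute hypoxic granules in glioblastoma cells, though astrocytes may differ. If your medium contains it, rinse extra control coverslips into a pyruvate-free version an hour beforehand, with and without 1 mM added back.

Check the O-ring and clamps for leaks, and order premixed 0.5% oxygen, 5% CO2 and balance nitrogen. Use medium pre-equilibrated overnight and add a dish of sterile water for humidity. With both ports open, flush at 20 L/min for five minutes, stop the gas, clamp and incubate at 37°C. Reflush after an hour, since plastic releases oxygen.

Fix in 4% PFA within a minute or two of opening, because granules can dissolve quickly. Stain for G3BP1 and TIAR, plus HIF-1α on a spare coverslip to confirm hypoxia. Score at least 100 cells per coverslip blind, recording percentage positive, granule number, size and cell loss, then repeat your best condition in three independent cultures.

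If only arsenite works, try hypoxia with 0 to 1 mM glucose, alongside a low-glucose air control. A milder arsenite dose, around 0.1 mM, is also useful because the full dose can mask a partial knockdown effect.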